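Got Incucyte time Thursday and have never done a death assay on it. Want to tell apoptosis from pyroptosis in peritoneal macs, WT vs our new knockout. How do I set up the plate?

Use a membrane-impermeant dye plus a caspase-3/7 reporter in every well, and distinguish the deaths by signal order and morphology. I'd use Incucyte Caspase-3/7 Green at 5 µM and Cytotox Red at 250 nM, after checking that your instrument has green and red channels. Propidium iodide at about 1 µg/mL is a cheaper red option.

On Wednesday, seed about 50,000 macrophages per well in a flat, clear-bottom 96-well plate. Resident lavage is only partly macrophages, so plate two to three times that many total cells. Wash off nonadherent cells after two hours and rest overnight. Use the inner 60 wells and fill the perimeter with PBS.

For each genotype, run triplicates of untreated, LPS plus vehicle, LPS plus 10 µM nigericin for pyroptosis, and 1 µM staurosporine for apoptosis. Include LPS plus 5 mM ATP for judging shape, because if your knockout disables GSDMD, nigericin can swell the cells despite active apoptotic caspases, probably osmotically. This varies between labs and may not hold in peritoneal cells, so compare both triggers. Add LPS/nigericin and LPS/ATP sets pretreated for 30 minutes with 10 µM MCC950 to confirm NLRP3 dependence, and a set lysed with 0.1% Triton for total nuclear counts. That makes 48 wells.

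On Thursday, prime with 100 ng/mL LPS for three hours, change to 100 µL of medium containing both dyes, and take a baseline scan. Add stimuli as 100 µL of 2x stocks in warm dye medium, with nigericin and ATP last because lysis can start within 30 minutes. Image phase, green and red at 20x, two to four fields per well, immediately and every 15 minutes for four hours, then hourly overnight. Check beforehand that the scan fits the interval, and watch for bubbles and lid condensation, which spoil early images.

Pyroptotic cells balloon and turn red quickly, often turning green at the same time because they also activate caspase-3/7. Apoptotic cells shrink, fragment and turn green well before red. Don't count transient blebbing after ATP as death. Both types can end up double positive, so compare time courses, normalized to each genotype's cell count. Save supernatant from a parallel plate for IL-1β, confirm any difference with GSDMD and caspase-3 cleavage blots, and repeat with at least three mice per genotype.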